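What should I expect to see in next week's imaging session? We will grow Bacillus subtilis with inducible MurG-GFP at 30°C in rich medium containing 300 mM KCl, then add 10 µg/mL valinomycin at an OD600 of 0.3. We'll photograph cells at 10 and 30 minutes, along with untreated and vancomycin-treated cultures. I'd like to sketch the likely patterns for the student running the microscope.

People often worry that valinomycin won't depolarize cells in broth, but you are supplying the high potassium it requires. Your prediction actually involves two questions: whether the protein needs the potential to bind, and what happens to the place where it sits. A protein that holds on without voltage can still move when its surroundings are reorganized, and can become more concentrated.

MurG apparently doesn't need the potential, and its surroundings are fluid membrane microdomains. A student expecting a diffuse glow could take bright spots for a failed treatment, or, seeing them with vancomycin too, for evidence of blocked wall synthesis.

Draw the untreated cell with many small membrane foci. For valinomycin, draw large membrane foci with small ones still beside them, and fewer small ones at 30 minutes. The domains cluster instead of dissolving, probably because MreB gathers some and leaves others intact. For vancomycin, draw large foci without small ones. Reserve cytosolic fluorescence for a drug like nisin, which binds lipid II and also forms pores. These sketches are qualitative, and earlier work described MurG as insensitive to depolarization, so confirm voltage loss with DiSC3(5) and GFP-MinD.

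Have the student use doses that slow growth by 50–70%, skip cells that have lost phase density, and expose well enough to see the faint spots. Large foci, small foci and cytosolic signal should each get their own score.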